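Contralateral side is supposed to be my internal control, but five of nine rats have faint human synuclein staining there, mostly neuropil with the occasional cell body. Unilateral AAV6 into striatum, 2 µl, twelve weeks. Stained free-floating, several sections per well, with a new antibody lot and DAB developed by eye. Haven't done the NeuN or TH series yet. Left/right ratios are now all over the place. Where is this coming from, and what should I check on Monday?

Most likely this is real human synuclein in crossed projections, with variable DAB development making it visible in only some rats. AAV6 travels retrogradely, and many cortical neurons project to both striata, so a unilateral injection can label contralateral fibres and some cortical cell bodies.

The causes I'd consider, in order, are these.

1. Crossed projections would give fibres in the corpus callosum and striatum, with cell bodies in cortex and rarely nigra. You would then need a separate control group.
2. The new antibody lot may give background or recognise rat synuclein, which is abundant in neuropil. This would also appear in uninjected tissue. Titrate it or return to the old lot.
3. Vector may have reached the ventricle or refluxed up the track, giving periventricular or superficial cells. Next time, check the coordinates, infuse at 0.2 µl/min and wait five to ten minutes before withdrawing.

On Monday, start with the slides you have. Map the contralateral cell bodies, check the tracks, and see whether the five rats share a staining batch or the strongest injections. Positive neurons within the contralateral striatum would suggest vector leak, since they don't project across.

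Then restain two affected rats, one clean rat and an uninjected brain, comparing old and new lots and including a no-primary control. Use one or two sections per well with good agitation, and one fixed DAB time. If the uninjected brain stains, fix the staining first. If it is clean and the cell bodies remain unexplained, WPRE or transgene in situ hybridisation will show whether they are transduced.

Drop the left/right ratio for human synuclein, because dividing by a near-zero value magnifies noise. Report background-subtracted optical density for each side instead.

Hold the TH and NeuN series until the conditions are fixed, and notch one hemisphere if you haven't already. The contralateral side may well still serve for those counts, provided it matches control-vector or uninjected rats.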